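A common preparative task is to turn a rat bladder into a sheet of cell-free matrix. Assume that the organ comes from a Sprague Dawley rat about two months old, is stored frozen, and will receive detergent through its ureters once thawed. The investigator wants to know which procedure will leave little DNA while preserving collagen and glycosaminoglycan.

Inflating the organ with detergent seems likely to improve extraction, but it does the opposite, for reasons that remain uncertain. Compared with a bladder draining through a cut apex, a filled one contains two to three times as much DNA per wet weight and considerably less collagen and glycosaminoglycan. Unless a closed organ is required, therefore, cut away the apex at the outset. Then supply both ureters, at a pump setting of 3 ml/min, with 1% Triton X-100 (6 hours), deionized water (1 hour) and 1% SDS (2 hours), and finish with a thorough wash.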